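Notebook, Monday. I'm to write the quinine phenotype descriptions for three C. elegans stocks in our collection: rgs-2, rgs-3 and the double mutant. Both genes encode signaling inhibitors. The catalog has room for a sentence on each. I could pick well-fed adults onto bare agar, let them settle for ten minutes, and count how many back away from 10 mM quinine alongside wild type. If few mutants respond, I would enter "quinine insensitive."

That entry would describe only a passing state. C. elegans missing either inhibitor do avoid 10 mM poorly at ten minutes off food. Twenty minutes later, they avoid it normally and are hypersensitive to 1 mM. Someone ordering an "insensitive" stock could see the opposite of what I wrote.

Could I just wait half an hour? No, because the double mutant needs about 45 minutes to become equally hypersensitive and about 60 to handle the strong dose normally. At 30 minutes with dilute quinine, I might decide the mutations cancel. A matched wild type doesn't protect me when the mutants change on different schedules.

So the essential thing is to cross both doses, 1 and 10 mM, with four waits: 10, 30, 45 and 60 minutes.

First I'll grow all four strains to young adulthood with plenty of food. I'll move them to food-free plates and write the transfer time on each, staggering transfers so that I can score on schedule. Wild type goes into every dose and wait, and I'll include buffer controls to see how often the drop alone causes backing.

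For each test, I'll set a drop in the path of a forward-moving animal and record whether it reverses within four seconds of contact. Each condition gets at least 40 fresh worms, spread over three days. Four strains, two doses and four waits make 32 conditions, or at least 1,280 worms before buffer controls. That is about eight times my first plan.

Then I'll plot the fraction reversing against minutes off food, with one panel per dose, and note where each mutant lies below, with or above wild type. The double's lag might come from its genetic background, so I won't assign it a cause.

I'll reserve three scoring days and write each catalog sentence with its doses and times.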